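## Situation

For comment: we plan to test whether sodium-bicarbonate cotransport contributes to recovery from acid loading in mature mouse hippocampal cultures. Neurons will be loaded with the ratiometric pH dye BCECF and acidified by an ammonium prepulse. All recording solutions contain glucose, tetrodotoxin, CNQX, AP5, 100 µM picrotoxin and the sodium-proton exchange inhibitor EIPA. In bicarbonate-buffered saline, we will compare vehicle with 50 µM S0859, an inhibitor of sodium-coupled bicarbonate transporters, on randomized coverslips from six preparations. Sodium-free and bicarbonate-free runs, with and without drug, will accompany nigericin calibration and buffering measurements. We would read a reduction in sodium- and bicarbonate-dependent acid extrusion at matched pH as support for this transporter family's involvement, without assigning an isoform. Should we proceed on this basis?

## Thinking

Let's start with the inhibitor, since S0859 is the obvious weak point. I know as a matter of its pharmacology that it also inhibits monocarboxylate transporters, and neurons fed glucose can export protons with lactate. That could slow recovery without touching a bicarbonate transporter. But lactate export does not directly require sodium or bicarbonate, so it should appear in your ion-omission runs with and without drug. You are interpreting only the component that needs both ions, which largely answers the objection.

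What about bicarbonate itself? It passes through GABA-A channels, and tetrodotoxin leaves spontaneous GABA release intact, so changing buffers could change an acid load as well as extrusion. Picrotoxin at 100 µM should close most of that route, however. Bicarbonate also adds buffering, making the same flux produce a shallower pH slope, but you measure buffering and compare at matched pH. That also handles any difference in how deeply the ammonium prepulse acidifies the cells.

Removing sodium does more than stop cotransport, because it disturbs calcium handling and can reverse sodium-proton exchange. EIPA limits the latter, and blocking spikes and glutamate receptors reduces calcium entry. Some EIPA-resistant exchange could remain, but it would persist without bicarbonate. Besides, your main drug comparison takes place in normal sodium.

Could the optics mislead us? EIPA fluoresces, mainly under shorter excitation wavelengths than BCECF needs, and it is present in both arms. An optical effect of S0859 should show in the bicarbonate-free runs too. Nigericin can linger in tubing and carry protons, but that flux would not mimic dependence on both sodium and bicarbonate, and randomization spreads it across treatments.

That leaves sodium-driven chloride-bicarbonate exchange, which your measurements would not separate from simple cotransport. It belongs to the same sodium-coupled family, though, and you claim no isoform. A null result would be less informative, since inhibition might be incomplete, but you are proposing to interpret a reduction.

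I am fairly confident that none of these alternatives undermines that reading. Proceed as planned.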